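Chemical stabilisation can create dimensions that a specimen never had. Purified proteins exposed to 1% formaldehyde, for example, can gather into aggregates, so that X-ray scattering overstates their size. Most of their cross-links still look reasonable, and it takes an untreated sample to expose the change. Internal consistency is thus no proof of faithful preservation.

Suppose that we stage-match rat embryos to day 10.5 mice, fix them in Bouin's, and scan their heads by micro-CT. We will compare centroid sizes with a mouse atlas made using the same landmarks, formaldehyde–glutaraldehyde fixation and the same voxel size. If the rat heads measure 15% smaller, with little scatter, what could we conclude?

Each species is seen through a different chemistry, and each chemistry can impose its own size. Low scatter, like reasonable cross-links, cannot exclude this, although here the expected error is contraction. The apparent species difference could be wholly artificial.

In mouse heads, Bouin's can remove 26–27% of linear size, exceeding the conventional 10–20%, so fresh size is roughly the measurement divided by 0.735. Glutaraldehyde mixtures remove only 2–8%. Similar losses here would reverse the ranking. Results are mixed across laboratories, however, and rats need their own factor. Photograph embryos of both species submerged when fresh, fixed and scanned, then divide each dataset by its own retained fraction. Assess shape separately, because even full-sized heads can warp when scanned in air.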